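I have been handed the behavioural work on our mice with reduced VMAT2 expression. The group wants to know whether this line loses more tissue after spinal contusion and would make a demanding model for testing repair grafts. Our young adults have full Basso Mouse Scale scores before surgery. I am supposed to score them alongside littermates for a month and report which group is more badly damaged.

Would a low score actually mean damage? VMAT2 loads monoamines into vesicles, so these mice might retain their circuits and simply fail to drive them after injury. Snca knockouts can walk about two points worse despite better axon sparing. Normal baselines and activity would not reassure me.

I need something that bypasses release. On days 7 and 14, I will score both groups, inject the D1/D5 agonist SKF-81297 intraperitoneally, and get the same blinded raters to rescore after 15 minutes, noting who reaches plantar stepping. I am extrapolating from slim evidence in another line, so I will pilot 0.1 to 2 mg/kg before settling on 1 mg/kg. I also want randomized vehicle groups and 10 minutes of movement timing with and without drug.

Then I will compare post-minus-pre changes. A short-lived gain only in mutants, with activity steady, would suggest weak drive. No gain would settle little, especially as VMAT2 also handles serotonin and noradrenaline.

My curves will use undrugged scores, and my verdict on damage will come from axon and neuron counts.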